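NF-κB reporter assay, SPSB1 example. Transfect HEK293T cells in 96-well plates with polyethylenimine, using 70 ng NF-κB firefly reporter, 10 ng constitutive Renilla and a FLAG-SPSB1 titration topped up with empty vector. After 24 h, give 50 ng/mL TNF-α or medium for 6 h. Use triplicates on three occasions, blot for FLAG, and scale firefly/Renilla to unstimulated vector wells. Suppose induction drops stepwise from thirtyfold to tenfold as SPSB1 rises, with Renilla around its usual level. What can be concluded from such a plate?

Firefly reports NF-κB-driven transcription, while Renilla tracks transfection and the cells' general capacity to express a plasmid. Empty vector keeps total DNA constant, so the titration changes the amount of SPSB1 without changing the DNA load. The FLAG blot checks that protein rises with dose.

An overexpressed protein could lower firefly simply by making cells sick or by competing for transcription and translation machinery. To explain this result, that burden would have to remove about two-thirds of the output, and Renilla, made in the same cells, should then fall noticeably too. It stays at its usual level. This also shows that the ratio is falling because of less firefly, with no inflation of the denominator. General suppression is therefore a poor explanation. Whether SPSB1 also affects other inducible pathways is a separate question, and an unrelated inducible reporter would be needed only to claim that it acts on NF-κB alone.

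The effect is substantial and graded, and agreement across the three occasions supplies the independent replication. Because the protein is overexpressed and the readout lies at the end of the pathway, the result does not locate the inhibited step or define the role of endogenous SPSB1.

The plate supports the conclusion that SPSB1 overexpression inhibits TNF-α-induced NF-κB reporter activity in HEK293T cells in a dose-dependent manner, reducing it about threefold, from thirtyfold to tenfold, at the highest dose.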